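How many things does one mutation break? Altering the signal pocket of the bacterial enzyme ThsA should merely stop it sensing. In leaves, however, the altered enzyme can turn itself on and kill tissue, possibly because the same region keeps it inactive.

Deleting a polymerase's flexible loop can misfire in the opposite direction. If the deletion includes a DNA-contacting hinge residue, activity plunges and the whole loop seems necessary. In each case, a supposedly selective change has an uncounted effect.

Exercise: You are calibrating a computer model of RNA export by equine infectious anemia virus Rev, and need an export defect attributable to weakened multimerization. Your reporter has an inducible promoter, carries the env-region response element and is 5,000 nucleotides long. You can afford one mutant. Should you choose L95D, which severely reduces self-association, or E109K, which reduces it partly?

Solution: The stronger mutant resembles the oversized deletion, with nuclear localization in place of the hinge. L95D is known to disrupt it, and fails even on RNAs that tolerate poor multimerization. Unlike the ThsA surprise, this lowers activity, so your model would charge two defects to multimerization and overestimate its contribution.

Choose E109K. It localizes normally and is clearly defective on transcripts like yours, although its residual self-association means that it may understate the full requirement. Compare it with wild-type and no-Rev controls across several doses. If you later need a severe mutant, use L95D only with a C-terminal SV40 nuclear localization signal. Apply the fitted value to this transcript alone, because at about 2,000 nucleotides E109K behaves almost like wild type.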